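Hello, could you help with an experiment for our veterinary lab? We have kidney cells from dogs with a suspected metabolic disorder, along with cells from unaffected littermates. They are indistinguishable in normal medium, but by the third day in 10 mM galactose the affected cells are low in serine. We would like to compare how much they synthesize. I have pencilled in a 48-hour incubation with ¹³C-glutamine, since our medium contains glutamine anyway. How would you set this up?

Your cells are on galactose, where even 48 hours of labeled glutamine will put little label into serine's precursor, 3-phosphoglycerate. Keep the three-day culture, then spike concentrated [U-¹³C₆]glucose straight into that medium. Extract at 10 and 30 minutes, which should label the precursor well while the established defect persists. Confirm similar M+3 fractions in 3-phosphoglycerate across lines, then look for lower fractions in phosphoserine and serine. The supporting evidence is narrow, and a rapidly reversed defect could escape you, so measure all three pools in unpulsed wells as well.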